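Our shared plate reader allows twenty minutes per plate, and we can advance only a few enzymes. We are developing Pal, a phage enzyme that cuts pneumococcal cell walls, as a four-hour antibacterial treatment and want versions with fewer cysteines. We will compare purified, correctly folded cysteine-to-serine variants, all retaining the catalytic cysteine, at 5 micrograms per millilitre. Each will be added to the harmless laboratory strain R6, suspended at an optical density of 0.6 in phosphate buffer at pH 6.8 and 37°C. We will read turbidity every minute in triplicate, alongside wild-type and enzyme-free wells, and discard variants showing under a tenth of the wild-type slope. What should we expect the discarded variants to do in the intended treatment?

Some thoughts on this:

A turbidity slope tells you how quickly a dense suspension clears, whereas your treatment depends on how many cells are dead after four hours. Those would rank together if enzyme speed limited killing throughout, so the question is how much activity Pal has to spare.

At roughly 35 kilodaltons, 5 micrograms per millilitre is about 140 nanomolar, or nearly 10^14 molecules per millilitre. With a few hundred million cells in that volume, you have hundreds of thousands of molecules per cell. Four hours is also twelve times your reading window. If wild type clears most of the suspension in five minutes, for illustration, a variant with a twentieth of its rate would do the same in about a hundred minutes, yet you would discard it.

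Killing may need less cutting still. A pneumococcus is under turgor pressure, so a local breach can be fatal while much of the wall remains and scatters some light. R6 also carries the autolysin LytA, which can finish off damaged cells. Your enzyme-free wells measure spontaneous autolysis, but cannot reveal delayed lysis triggered by a weak enzyme. Once both fast and slow enzymes have killed nearly everything, a large difference in slope becomes a small difference in outcome.

Could the slow variants simply be dead enzymes? Some may be, but correct folding and a retained catalytic cysteine make residual activity more likely. They could lose activity over hours at 37°C, and growing cells could outpace the very weakest, though a low initial slope establishes neither.

I would expect many discarded variants to kill substantially over four hours at a comparable dose, with some approaching wild type. I am fairly confident that your cutoff risks losing useful enzymes, though I cannot say which ones. Before discarding any, run a four-hour viable count at the intended dose alongside wild-type and enzyme-free controls, which needs no reader time, and choose your few candidates on that result.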